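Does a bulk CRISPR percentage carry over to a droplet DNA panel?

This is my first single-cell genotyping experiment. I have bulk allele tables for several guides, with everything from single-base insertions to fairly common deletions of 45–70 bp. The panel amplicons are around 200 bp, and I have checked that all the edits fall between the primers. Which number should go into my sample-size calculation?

**Accepted answer:** Use each guide's small-indel frequency until its amplicon is validated. Take the edited bulk reads, subtract those with deletions longer than about 40 bp, and divide by all reads. If a quarter of the edits are long, expect a reported rate about a quarter lower.

Your primer check cannot ensure detection, because heavily shortened products seem to be recovered poorly in these assays and can fail the calling filters. The cutoff is tentative and the evidence narrow, so test one sample by both methods. Wherever the long deletions appear in their bulk proportions, use the full rate.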